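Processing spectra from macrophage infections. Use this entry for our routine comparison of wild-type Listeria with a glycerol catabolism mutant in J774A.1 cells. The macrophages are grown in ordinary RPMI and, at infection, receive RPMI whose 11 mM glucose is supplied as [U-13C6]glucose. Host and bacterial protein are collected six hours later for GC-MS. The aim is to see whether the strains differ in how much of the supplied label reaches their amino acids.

Glucose in the medium is a concern when the tracer is glycerol. In these cells, even 2.5 mM can suppress that labelling, which is why glycerol tracing calls for about six glucose-free hours. Here glucose is itself the tracer, whatever the mutant's defect, so proceed normally.

1. Keep the medium as specified, because it both feeds the host and delivers the label.
2. Compare host viability and bacterial counts between infections, since unequal growth can change enrichment.
3. Correct each spectrum for natural abundance, so that background isotopes are not counted as incorporation.
4. Express percentage 13C excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the share of molecules with i labelled carbons among n. This puts amino acids of different sizes on one scale.
5. Check that host enrichment is similar in both infections, as this supports a comparable supply of label.
6. Compare the strains across replicates, giving particular attention to aspartate, which Listeria makes itself. Report any difference as a change in the incorporation of glucose-derived carbon.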